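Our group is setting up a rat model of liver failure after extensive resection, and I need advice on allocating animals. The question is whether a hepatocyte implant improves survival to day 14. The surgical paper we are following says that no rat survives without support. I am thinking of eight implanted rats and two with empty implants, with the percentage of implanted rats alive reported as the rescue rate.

That rescue rate would credit the cells with every rat that would have recovered anyway. Were natural survival 50%, useless cells would appear to save about four of eight, and both controls would still die a quarter of the time.

In African green monkeys, a Malaysia-strain Nipah challenge reported to kill all untreated animals does leave survivors. Whether your operation will is an open question, so measure it within the experiment.

Start by counting the paper's comparable unsupported rats. When all n die, the one-sided 95% upper limit for survival is 1 − 0.05^(1/n), or about 78% for two. Then run an exact power calculation for your smallest worthwhile benefit, trying several control survival rates, including one half. Randomize that many rats to cells or empty implants, interleave their operations, and keep aftercare, humane endpoints and follow-up the same.

Save small control groups for when many recent controls in your own hands have consistently died. For now, enroll the full group and report the survival difference with its confidence interval.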